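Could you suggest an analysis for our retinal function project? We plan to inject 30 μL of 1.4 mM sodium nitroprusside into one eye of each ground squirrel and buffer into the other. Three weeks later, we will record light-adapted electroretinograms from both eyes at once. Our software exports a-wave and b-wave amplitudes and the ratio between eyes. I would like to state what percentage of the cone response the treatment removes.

The exported ratio could tell you that function is preserved when it has fallen on both sides. Damaging doses of nitroprusside can injure a squirrel's buffer-injected eye, shrinking your denominator. If the treated eye kept 30% of its response and the other kept 60%, you would call a 70% loss a 50% loss. I would plan the work this way.

First, and above all, add animals that receive buffer in both eyes. Assign them at random, balance age and season, and match the injection volume. Include enough treated animals to allow for some showing no lesion.

Second, record from every eye before injection, then repeat on days 14 and 21. Keep anesthesia, body temperature, light adaptation, and electrode placement consistent.

Third, calculate each eye's deficit as 1 − later amplitude/baseline amplitude, separately for each wave. Average the two eyes of each control so that every squirrel counts once. Your answer is the mean deficit in nitroprusside eyes minus the mean deficit in controls. Do not subtract the companion eye's decline as though it were session drift, because it may contain real toxicity.

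Fourth, make the companion eye a result in its own right, comparing its deficit with that of the controls.

Fifth, obtain optical coherence tomography volumes of both eyes if you can, at baseline and on days 1, 3, 7, 14, and 21. A full-field response can miss patchy lesions. Ask a masked colleague to assess outer bands and lesion extent, judge thinning from day 14, and count the damaged eyes.

The evidence for damage on the opposite side is slim, and I cannot tell you its mechanism or how much amplitude it typically costs. Your fourth step will test that directly. Neither a fixed adjustment nor skipping the buffer injection can substitute for the separate controls.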